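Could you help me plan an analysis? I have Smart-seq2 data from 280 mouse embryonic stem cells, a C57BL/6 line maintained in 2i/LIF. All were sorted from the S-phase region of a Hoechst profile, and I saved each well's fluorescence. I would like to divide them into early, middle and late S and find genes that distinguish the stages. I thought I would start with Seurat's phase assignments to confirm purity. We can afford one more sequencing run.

Do not judge purity that way. Expect Seurat to call more than half of these cells G1 even if your sort was perfect. It gives that label to any cell with negative S and G2/M scores, without positive evidence. Scores centered on zero would suggest about a quarter, but control genes are matched only roughly, and both scores can be negative in most cells. Your few S calls will probably be early S, and your few G2/M calls late S.

Keep all three groups and stage them provisionally by Hoechst intensity. The evidence covers very few lines, so plot the labels against that intensity to see your own pattern.

Spend the remaining run on DNA and RNA from the same cells, because markers borrowed from another system are unlikely to order yours well.

1. Collect cells throughout S-phase, along with G1 reference cells.
2. Lyse each with carboxylic acid magnetic beads. The chromatin stays on the beads, and the supernatant goes into full-length RNA-seq.
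3. Amplify the DNA, obtain roughly four million reads per cell and count them in 40–80 kb bins, widening these if coverage is thin.
4. Correct the counts against the G1 cells, then identify replicated bins with a two-state hidden Markov model.
5. Leave out X, abnormal chromosomes and blacklisted regions. Compute the replication score as 100 × replicated bins / analyzed bins, and keep cells between 10% and 90%.
6. Fit a generalized additive model of log expression against score for every gene. Require a false discovery rate below 0.05 and at least 1 TPM in 20% or more of cells. Expect a few dozen markers.
7. Make a diffusion map from them and verify that it follows the score.
8. Apply the markers to your original 280 cells. Check that Plk1 and Hoechst intensity rise along the trajectory before dividing it into stages.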